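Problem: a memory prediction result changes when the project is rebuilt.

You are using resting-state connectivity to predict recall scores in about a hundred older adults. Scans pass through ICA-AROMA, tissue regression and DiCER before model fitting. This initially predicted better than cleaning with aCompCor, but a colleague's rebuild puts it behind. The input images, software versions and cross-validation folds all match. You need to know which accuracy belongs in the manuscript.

**Likely cause.** Both accuracies are single draws. ICA is randomly initialized, so each build strips out different components. These differences do not cancel across participants, and DiCER compounds them. Prediction correlations can move by a few hundredths, as much as the gap between pipelines.

**Fix.** Rebuild the entire cohort about ten times from the ICA onward, logging a new seed each time. Clear cached outputs and confirm that the components change. Recompute tissue signals, DiCER regressors, filtering, connectivity and predictions in every build, keeping settings and folds constant.

Publish the mean accuracy and its range, and do likewise for connectivity–motion correlations. With K builds and standard deviation s, add builds until s/√K is small beside the gap between pipelines. If aCompCor lands within the range, state that the winner depends on the run.

**What will not help.** Locking the seed hides the variation, and bootstrapping one build misses it. Averaging connectivity before fitting tests a different pipeline.

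**Limits.** Evidence on the size of this effect is sparse, so rely on the spread you measure.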